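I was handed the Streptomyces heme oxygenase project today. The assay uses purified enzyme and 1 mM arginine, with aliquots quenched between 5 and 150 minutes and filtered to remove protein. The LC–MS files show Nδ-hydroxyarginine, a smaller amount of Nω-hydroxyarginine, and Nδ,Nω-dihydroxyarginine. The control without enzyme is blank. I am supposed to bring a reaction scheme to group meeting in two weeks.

My instinct is to draw two branches, but dihydroxyarginine can lose a hydroxyl by itself. The Nω isomer could therefore come after the final product. The blank tells me nothing about that, because it never held any dihydroxyarginine.

I need to watch the filtrates age. I'll repeat the assay, add an internal standard, inject each filtrate after the same short delay, and leave it on the bench for reinjection that evening, the next day and the next week. The isomers may coelute, so I'll follow fragments checked against standards. Whatever climbs while dihydroxyarginine drops is forming without protein.

Is that fast enough to matter? I'll get k from D(t) = D₀exp(−kt), where D is calibrated dihydroxyarginine, and f from Nω gained per D lost. Then I'll compare f·k·∫D dt, covering incubation and handling, with the fresh Nω concentration, remembering that quenching may change k.

Support for this route is only correlative, so I'll also feed each isomer to the enzyme. If everything fits, Nω gets a dashed arrow from dihydroxyarginine, marked as proposed breakdown.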